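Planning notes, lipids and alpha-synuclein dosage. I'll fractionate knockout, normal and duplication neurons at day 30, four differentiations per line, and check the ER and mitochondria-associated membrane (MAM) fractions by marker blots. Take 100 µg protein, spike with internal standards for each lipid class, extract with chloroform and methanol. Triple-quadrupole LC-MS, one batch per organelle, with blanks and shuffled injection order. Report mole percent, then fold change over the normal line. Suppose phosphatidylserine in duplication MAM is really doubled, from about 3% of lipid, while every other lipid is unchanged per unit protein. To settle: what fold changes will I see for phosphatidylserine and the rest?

I'll start with the denominator, because mole percent ties every lipid to all the others. Suppose a given amount of normal MAM protein carries 100 units of lipid, of which 3 are phosphatidylserine and 97 are everything else. The same amount of duplication MAM protein then carries 6 and 97, totalling 103. Phosphatidylserine becomes 6/103, or about 5.8 mole percent, and every other lipid's share is multiplied by 100/103.

Could that normalisation mislead me? It would if the changing class were a large part of the total. Doubling a class that started at 40% would appear as only a 1.43-fold rise and push everything else down to 0.71. Starting from 3%, though, the distortion is only about 3%, probably smaller than the variation among my four differentiations. It neither hides the doubling nor creates a substantial loss elsewhere.

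I also wonder about recovery, since phosphatidylserine is acidic and can extract less completely than phosphatidylcholine. But my class-specific standard goes in before extraction, so it should track that loss, and any remaining proportional bias largely cancels in the ratio between lines. All the MAM samples share one batch in shuffled order, so differences between organelle batches do not enter this comparison. To erase the effect, I would need to lose about half the phosphatidylserine in the duplication samples alone, without losing its standard, and I see no reason for that.

So I expect about 1.94-fold for phosphatidylserine, from 3% to 5.8%, and about 0.97-fold for every other lipid. In log2 terms, those are about +0.96 and −0.04. The plan will show the change faithfully, and I should read the slight uniform dip as arithmetic. Since I have internal standards and a fixed 100 µg protein input, I can also report amounts per unit protein, which should give about 2.0 and 1.0.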